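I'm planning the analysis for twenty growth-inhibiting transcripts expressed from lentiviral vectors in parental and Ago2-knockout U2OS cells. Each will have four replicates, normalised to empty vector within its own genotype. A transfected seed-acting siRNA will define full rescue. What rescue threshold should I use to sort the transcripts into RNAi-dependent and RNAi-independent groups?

Slower baseline growth in the knockout is the obvious concern, but your normalisation accounts for it.

The sorting assumes that losing one component shuts down a whole process. If there is a way around the gap, the effect persists and gets attributed to something else. A soil bacterium lacking an antibiotic's first gene makes none in culture yet can protect roots, probably by finishing a precursor from its surroundings. Your cells might get around Ago2 through other Argonautes, filling the independent group with real RNAi effects.

In HCT116, Ago2 knockout can fully rescue a transfected siRNA's seed effect while expressed shRNAs stay active. Other groups get varying results, so check U2OS before fixing a threshold. Include at least two known seed-acting shRNAs and a scrambled control in each replicate, matching vector, selection and timing, and verify expression. If they are rescued, use their rescue and its variability as your benchmark. If they aren't, no threshold can exclude RNAi, and unrescued transcripts should be labelled "Ago2 not required, RNAi unresolved".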